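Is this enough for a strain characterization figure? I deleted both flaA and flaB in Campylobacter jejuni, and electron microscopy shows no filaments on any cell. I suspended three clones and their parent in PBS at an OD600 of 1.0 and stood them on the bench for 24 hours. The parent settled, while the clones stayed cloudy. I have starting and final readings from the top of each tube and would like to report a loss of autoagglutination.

Yes, your PBS assay supports that conclusion.

The suspension medium becomes a concern when flagella are only partly impaired. A mutant that retains filaments on some cells can settle like its parent in PBS or plain Mueller-Hinton broth. For such a strain, Mueller-Hinton broth with 0.002% Tween-20, read at 24 hours, may uncover a difference. Your clones lack both flagellins and have no filaments at all. PBS generally detects complete loss, and your tubes have separated as expected, so there is no reason to redo the work with detergent.

For each tube, calculate percent autoagglutination as 100 × (starting OD − final OD) / starting OD. Plot the three clones separately beside the parent, since their agreement makes chance phase variation a less likely explanation. Use triplicate tubes and repeat with fresh cultures if you have not already done so. Give the buffer, temperature and reading time in the legend, and include the micrographs. Complementation is the usual final check that the deletion caused the phenotype.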